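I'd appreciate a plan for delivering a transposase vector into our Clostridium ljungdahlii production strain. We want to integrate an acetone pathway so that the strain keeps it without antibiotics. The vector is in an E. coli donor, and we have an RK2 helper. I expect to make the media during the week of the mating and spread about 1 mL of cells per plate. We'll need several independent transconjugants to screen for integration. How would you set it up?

Each transconjugant arises when a recipient receives the vector through direct contact with an E. coli cell on the agar. This is rare, typically a few events per million recipients, and mating in liquid fails. In helper-assisted matings into C. ljungdahlii, fresh plates and a large spreading volume each lower the yield from the same cells. Your plan has both, so the first and fourth steps below are the main changes.

1. Pour rich, antibiotic-free agar about two weeks ahead. Have it well dried and anaerobic before use.
2. Grow 40 mL of recipient to OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper to OD600 0.2–0.5. These are workable amounts, whereas a small mating may give nothing.
3. Wash the E. coli to remove antibiotics and oxygen, and resuspend them in 100–200 µL of anaerobic medium. Pellet the recipient, resuspend it in its residual liquid, and combine the suspensions.
4. Spread about 100 µL per aged plate.
5. Incubate anaerobically at 37 °C for 12–20 hours, letting the mixture dry completely.
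6. Harvest the cells. New transconjugants can grow poorly on surfaces, and one workable way to select them is to embed them in selective medium with 1.5% low-melting-point agarose at about 37 °C.

You may wonder why older plates should help. The likely reason is that dry agar soaks up the liquid and holds the partners together. It is also possible that the small volume just starts the cells more concentrated, while older agar helps in some other way, perhaps through recipient survival. You would do the same thing under either explanation.

Pour the mating plates today, and schedule the cultures for a fortnight from now.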